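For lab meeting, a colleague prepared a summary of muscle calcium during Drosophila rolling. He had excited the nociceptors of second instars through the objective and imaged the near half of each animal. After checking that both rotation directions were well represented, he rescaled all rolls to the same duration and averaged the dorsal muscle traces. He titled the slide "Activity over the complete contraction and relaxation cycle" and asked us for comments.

Averaging everything after a direction check is customary, but that check cannot show that both phases were sampled. Each movie captures muscles either entering or leaving the C-bend. Because larvae roll toward nociceptive input, this lighting should put entering, contracting muscles in view about 80% of the time. The slide probably shows recruitment, diluted by a few relaxation traces.

He should reclassify every roll by visible phase, give the counts before exclusions, and draw two averages. Each should use phase = (t − t0)/T, where t0 is the moment a middle segment's ventral midline is centered and T is the wait until that recurs. Onsets belong only on the contraction panel and require both brightening and shortening. A muscle lost in the bend may still be active.

Filling the relaxation panel will cost about six rolls per example. Driving the downstream Goro command neurons is another route, since it can reveal either phase. His own tally should guide that choice, as the expected proportion comes from just one preparation.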